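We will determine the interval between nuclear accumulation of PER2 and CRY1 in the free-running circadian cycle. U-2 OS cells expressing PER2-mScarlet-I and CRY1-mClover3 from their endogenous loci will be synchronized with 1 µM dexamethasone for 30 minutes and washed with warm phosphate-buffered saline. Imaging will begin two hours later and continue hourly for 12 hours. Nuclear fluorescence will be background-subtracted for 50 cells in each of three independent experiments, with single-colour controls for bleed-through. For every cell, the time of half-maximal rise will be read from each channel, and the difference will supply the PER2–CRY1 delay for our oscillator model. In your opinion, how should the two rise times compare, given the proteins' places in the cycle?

In a free-running cycle I would expect PER2 to rise first, with CRY1 following by a few hours, because CRY1 transcription is delayed by its additional control through REV-ERB and ROR.

Your recording, however, covers only hours 2 to 14 after dexamethasone. PER2 is a direct glucocorticoid target, and its acute induction is part of how the pulse resets the clock. CRY1 has no comparable immediate response. Washing removes the steroid but leaves the induced transcripts and protein, so this response will probably dominate the early PER2 rise and could shift its timing by hours, as much as the delay you want. Single-colour controls cannot correct that.

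The window also spans only half a cycle. PER2 may already be rising in your first frame and CRY1 may not have peaked by your last, leaving the half-maximal levels poorly defined.

You will probably see PER2 rise early and CRY1 later or incompletely, but that interval will reflect resetting and should not go into your model as the free-running delay. Record for at least three days, discard the first 24 hours or so, and measure each half-rise between a captured trough and peak, checking that the delay holds across successive cycles.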